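A drug-resistant kinase is meant to confirm an inhibitor's target by protecting the cells that carry it. The resistance mutation can also weaken the enzyme, yet the cells grow normally, probably by leaning on a backup kinase. Their growth gives no hint that the enzyme is impaired.

Hanging from an inverted cage top is meant to test a mouse's strength. Impaired mice can last as long as healthy ones, probably by keeping still and anchoring themselves with hind paws and tail. A thin rod, which offers fewer holds, exposes the deficit. In both tests, the damage probably stays hidden because the outcome can be reached in another way.

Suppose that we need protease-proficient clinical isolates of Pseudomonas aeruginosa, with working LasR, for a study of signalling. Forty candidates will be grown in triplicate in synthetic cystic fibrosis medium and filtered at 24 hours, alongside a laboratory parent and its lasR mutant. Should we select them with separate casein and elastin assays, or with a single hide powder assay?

Hide digestion, like growth or hanging time, reports success without showing its source. The LasR-regulated enzymes correspond to the weakened kinase, and other proteases might supply the backup, though this has not been tested. The error would admit deficient isolates to a supposedly proficient panel.

Hide powder does miss protease loss in some clinical lasR mutants, even when the laboratory pair behaves perfectly, so choose the separate assays. Put 30 µL of density-matched filtrate on a 6 mm disk on skim milk agar, and measure clearing after 16 hours at 37°C. Shake another 100 µL with 10 mg of Elastin-Congo Red in 900 µL of assay buffer for 6–18 hours at 37°C, centrifuge, and read A495. Select only isolates that retain both activities.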